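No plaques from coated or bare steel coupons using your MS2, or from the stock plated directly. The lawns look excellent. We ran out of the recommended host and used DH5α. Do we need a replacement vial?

No, your vial is probably fine. MS2 infects through the F pilus, which standard DH5α lacks, so you get a healthy lawn and no plaques even from good stock.

Use E. coli C-3000 (ATCC 15597) or Famp (ATCC 700891). If a neighbouring lab has XL1-Blue or TOP10F', either should work, grown with tetracycline to retain the F' plasmid. Grow the host at 37 °C to an OD600 of about 0.4 to 0.6 and use it fresh, since pili are poorly expressed in stationary phase or below about 30 °C.

Check the stock before using more coupons. Add 100 to 200 µL of culture to 3 mL of 0.5 to 0.7% top agar at about 45 °C, ideally with 2 mM calcium chloride, and pour. Spot 10 µL of each tenfold dilution down to 10⁻¹⁰ and incubate overnight at 37 °C. You should see clearing at low dilutions and individual plaques further down.

Keep any remaining coupon eluates at 4 °C. MS2 usually keeps well, so they are worth replating, although leached coating may have lowered the counts in storage.

If the stock still gives no plaques, try a fresh host culture alongside a known good MS2 sample, if you can borrow one. If that fails with our stock alone, contact us with the lot number about a replacement.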